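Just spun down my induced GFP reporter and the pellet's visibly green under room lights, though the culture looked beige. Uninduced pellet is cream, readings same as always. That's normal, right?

Yes, that's normal. Spinning packs the GFP-containing cells into a tiny volume, so you can see colour that was masked in the culture by the medium and light scattering. With a cream uninduced pellet and your usual readings, it just means you have good expression, so carry on.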